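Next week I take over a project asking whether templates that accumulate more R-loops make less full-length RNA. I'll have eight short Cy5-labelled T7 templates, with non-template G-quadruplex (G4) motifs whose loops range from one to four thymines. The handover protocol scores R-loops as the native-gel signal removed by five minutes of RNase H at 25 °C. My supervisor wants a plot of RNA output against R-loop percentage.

My horizontal axis is the weak point. With duplexes like these, so gentle a digest takes out the slower R-loop band but only some of the faster, DNA-G4 band. The tightest loops leave the largest share behind. My points would slide left by unequal amounts, which could distort or conceal a relationship with RNA output.

So I'll read the untreated lanes, exciting Cy5 directly and taking 100 times the two bands' sum over total lane DNA. Samples will get roughly 0.08% SDS with 10 mM EDTA just before loading.

To be sure of the bands, I'll swap GTP for 1 mM ITP, which prevents both, or 1 mM 7-deaza-GTP, which suppresses the slower, adding 4 mM GMP in each case. Signal that remains with ITP or lines up with a G4-only marker won't count.

Findings on resistance are mixed across labs, so I'll also check the handover digest beside one lasting 15 to 30 minutes at 37 °C, which may finish the job. Unless a digest clears both bands on all eight templates, the untreated percentages go on the plot.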